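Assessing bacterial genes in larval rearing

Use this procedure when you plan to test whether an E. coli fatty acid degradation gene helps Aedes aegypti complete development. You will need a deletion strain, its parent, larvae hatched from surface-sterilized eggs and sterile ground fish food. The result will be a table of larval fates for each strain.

Most people would first add plenty of bacteria to give the mutant every chance. At around 10⁸ CFU/mL, however, MG1655 lacking fadE or fadH produces as many adults as its parent. Started low, these mutants fall behind, and about a third to a half of larvae fail to become adults.

1. Make a low inoculum the main test for every strain, keeping 10⁸ CFU/mL for comparison. Following up only heavy-dose failures would miss the hidden defects.

2. Include the parent at each dose, plus axenic larvae. These show what full bacterial support and no support look like.

3. Begin at a nominal 10³ CFU/mL and plate the inoculum, since the delivered dose may differ. Raise it if the parent does not reliably support development, because a failing reference makes the comparison unreadable.

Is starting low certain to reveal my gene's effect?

No. It works for those two knockouts on this diet, but other pathways, bacteria and foods remain open, and the reason dose matters is unsettled. Running both doses is how you check your strain. A low start is also an unfair test of metabolism in bacteria that cannot divide.

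4. Keep one larva per well on equal rations and inspect daily for 14 days. Note adults, timing, stalling and deaths, so that delay is not mistaken for mortality.

5. Count CFU in water over time and in larvae, including fourth instars. Poor colonization and poor metabolic support both reduce adult numbers, and ΔfadE reportedly fails to colonize from a reduced inoculum under some conditions.

6. Act on both measurements. If the doses agree, record no sign of masking. If adults and bacteria are both scarce, try an intermediate dose and resolve growth or colonization before making a metabolic claim. If adults fall only at low dose with normal counts, keep screening low and confirm by complementation.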